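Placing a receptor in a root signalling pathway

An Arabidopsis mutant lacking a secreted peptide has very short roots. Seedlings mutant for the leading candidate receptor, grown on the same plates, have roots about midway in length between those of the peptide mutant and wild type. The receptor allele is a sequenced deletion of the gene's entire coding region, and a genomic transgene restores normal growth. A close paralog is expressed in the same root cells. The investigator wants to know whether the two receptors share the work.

Cross the receptor mutant to a verified null of the paralog. Then measure roots of the double mutant alongside both singles, the peptide mutant and wild type. A mild phenotype calls for protein checks first when an allele could still make a product, as promoter lesions and some frameshifts can. Here the whole coding region is gone, so leftover receptor cannot explain the gap. If the double mutant approaches the peptide mutant in both frequency and severity of shortening, overlapping receptor function is supported, although binding needs its own test.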